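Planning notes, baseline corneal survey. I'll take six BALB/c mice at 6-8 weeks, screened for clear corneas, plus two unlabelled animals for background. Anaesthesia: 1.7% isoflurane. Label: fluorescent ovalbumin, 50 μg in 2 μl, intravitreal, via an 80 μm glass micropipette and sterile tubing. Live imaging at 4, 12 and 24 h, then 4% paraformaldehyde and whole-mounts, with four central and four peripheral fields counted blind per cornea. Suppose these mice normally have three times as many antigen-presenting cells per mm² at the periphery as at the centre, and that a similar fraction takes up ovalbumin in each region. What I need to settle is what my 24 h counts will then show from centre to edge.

My first thought is whether the injection changes the population being counted. Two microlitres is substantial for a mouse eye, and a pressure spike or irritation could recruit cells. But a fine pipette entering the vitreous spares the cornea, and these mice aren't sensitised to ovalbumin. If I picture 50 labelled cells per mm² centrally and 150 peripherally, reaching 4:1 would take 50 extra at the edge alone, and reaching 2:1 would take 50 extra everywhere. That is a real infiltrate, which seems unlikely after a clean injection. I would still watch for haze or limbal congestion during live imaging.

Next I wonder about access, since the label could reach the periphery more readily. However, a similar fraction takes it up in each region, so that fraction cancels from the ratio. Central cells would have to be dim enough to be missed, which I doubt with 50 μg, a full day for uptake and a thin whole-mount.

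I therefore expect the 24 h counts to rise from centre to edge, with about three times as many ovalbumin-positive cells per mm² peripherally. Absolute counts will fall short of total antigen-presenting cell density by whatever fraction stays unlabelled, but the gradient should hold.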